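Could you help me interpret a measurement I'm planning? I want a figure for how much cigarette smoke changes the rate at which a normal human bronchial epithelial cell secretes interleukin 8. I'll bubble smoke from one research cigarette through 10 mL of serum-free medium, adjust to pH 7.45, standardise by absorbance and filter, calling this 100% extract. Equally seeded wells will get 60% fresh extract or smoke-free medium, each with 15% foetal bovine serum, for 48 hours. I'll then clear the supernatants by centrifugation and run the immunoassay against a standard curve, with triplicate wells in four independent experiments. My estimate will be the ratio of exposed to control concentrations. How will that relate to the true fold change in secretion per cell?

If I imagine being one of these cells, the first minutes matter most. Fresh extract brings acrolein, other aldehydes and oxidants that consume my glutathione and then attack my proteins. At a mild dose I would recover and make more interleukin 8. Here, though, I receive the equivalent of one cigarette in about 17 mL, and extracts of this strength commonly injure bronchial cells at roughly 10 to 20%.

Could the serum protect me? Partly, but it supplies only tens of micromolar albumin thiol, against roughly tens to a hundred micromolar acrolein alone, plus other reactive compounds. Within hours I would probably stop dividing and curtail protein synthesis, and by the next day I could well be dead or detached. My counterparts in the control wells would keep secreting for all 48 hours. Centrifugation then discards the floating cells, and the immunoassay never reveals how many of us contributed.

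I also wonder whether leakage from dying cells could compensate. It would add something, but interleukin 8 is mostly made on demand and exported, so the small intracellular pool is unlikely to replace many hours of lost production.

I therefore expect your ratio to understate the fold change per living cell, probably substantially. It approximates the true fold change multiplied by the exposed-to-control ratio of viable cell-hours. For illustration, a threefold induction with a quarter of the cell-hours would read as 0.75, an apparent suppression. Equal seeding does not prevent this, and a final cell count cannot reconstruct when cells died. I would first titrate roughly 1 to 20% extract, measuring viable counts and lactate dehydrogenase release, and choose a dose retaining about 90% viability. Then I would collect over perhaps 6 to 24 hours and divide the amount secreted by the time and the average viable cell number.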